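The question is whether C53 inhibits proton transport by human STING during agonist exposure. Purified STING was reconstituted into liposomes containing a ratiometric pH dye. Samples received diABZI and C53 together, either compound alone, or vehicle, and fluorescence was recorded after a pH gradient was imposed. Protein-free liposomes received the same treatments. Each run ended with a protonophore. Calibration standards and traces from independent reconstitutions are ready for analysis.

The natural first move is to compare flux with diABZI alone against flux with both compounds, and here that is correct.

Simultaneous addition causes trouble in cells, where C53 can detain STING in pre-Golgi puncta that still activate TBK1. Lost LC3 lipidation may then reflect failed transport, so C53 should follow Golgi arrival and precede lipidation. Labs have not all observed this, and any cellular follow-up should check it by imaging. Our protein is already in liposomes, with no ER or Golgi to travel through. No delay is needed, and analysis will proceed as follows.

1. We will subtract buffer background from each fluorescence channel, calculate their ratio, and convert it to internal pH using the standards.
2. We will confirm that each trace has a stable baseline and reaches the expected pH after protonophore addition. Exclusion rules will be identical across treatments.
3. We will fit a line to the early, linear portion after the gradient is imposed, using one window throughout. The magnitude of its slope will serve as the flux measure.
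4. We will subtract the rate in protein-free liposomes given the same compounds. This accounts for passive leakage and compound effects on the bilayer.
5. Within each reconstitution, we will calculate percent inhibition as 100 × (1 − corrected rate with diABZI and C53 ÷ corrected rate with diABZI alone).
6. We will compare C53 alone with vehicle to assess inhibition of any agonist-independent flux.
7. We will average technical repeats, treat reconstitutions as the independent replicates, and report individual values, their mean and a 95% confidence interval.

A lower corrected rate with C53 will be interpreted as inhibition of STING-mediated proton transport in this preparation. Whether a particular cellular response requires that transport is a separate question.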